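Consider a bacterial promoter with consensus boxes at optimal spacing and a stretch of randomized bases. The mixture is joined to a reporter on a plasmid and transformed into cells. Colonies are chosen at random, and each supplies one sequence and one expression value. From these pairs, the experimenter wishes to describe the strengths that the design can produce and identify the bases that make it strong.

Let f(x) be the distribution of strength x in the assembled DNA, and s(x) the probability that a transformant of that strength forms a colony. Picked clones follow

g(x) = f(x)s(x)/S,

where S is average survival. Treating g as f assumes that s is constant. For near-optimal promoters, however, s may reach zero at high strength, removing most variants. Then g looks reasonable but ends early, however many colonies are picked.

Since g alone cannot reveal s, we need libraries in which s is near one. Build one with suboptimal spacing and another with the random region but no boxes. With matched DNA and competent cells, each starts with about N transformants. Controls yield N colonies and the test library yields NS, so

S ≈ library yield / control yield.

Replicate the assemblies to distinguish a deficit from noise.

Now take a motif with starting frequency p whose carriers have average survival m. Its frequency in colonies is

q = pm/S.

Enrichment therefore measures relative survival, which a motif can improve by weakening transcription. Sequence several dozen clones per library to estimate q. For k specified bases at one position, chance gives p = 1/4^k, while the promoterless control gives p including synthesis bias. Bright and dim clones have both passed through s, so comparing them cannot supply p. To learn what an enriched motif does, fix it in an otherwise random library and measure output.

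To ask whether s depends on protein burden, rebuild with weaker translation, including the previous best promoter as a reference. If stronger promoters emerge only then, burden was limiting. An unmoved ceiling remains compatible with harm from transcription or RNA.

When S is near one and q matches the controls, ordinary sampling statistics are reasonable. Otherwise, the highest recovered strength is a lower bound, short by an unknown amount. Repression, single-copy constructs and unrelated reporters are untested remedies that must pass the same two comparisons. The biological evidence covers only one system, so S needs measuring in yours.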